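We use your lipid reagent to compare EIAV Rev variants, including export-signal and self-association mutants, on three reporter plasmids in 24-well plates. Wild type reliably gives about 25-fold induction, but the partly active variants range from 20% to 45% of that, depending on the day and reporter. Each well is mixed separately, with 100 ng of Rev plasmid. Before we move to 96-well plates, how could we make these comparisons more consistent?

The biggest gain will probably come from replacing individual mixes with master mixes and lowering the Rev dose. At 100 ng, wild type may be saturating while weaker variants still respond to every change in delivery, so their relative activity drifts.

1. Titrate wild type and two intermediate variants from 1 to 100 ng on each reporter, keeping total DNA at 500 ng with empty vector. Choose a dose giving roughly half-maximal wild-type induction, and retain a higher dose for very weak variants.

2. Premix each reporter with carrier DNA and 5 to 10 ng per well of a Rev-independent luciferase control. Divide this among the variants, add Rev DNA, then add diluted lipid from one batch. Make enough complex for all replicates plus 20%, pipette at least 2 µL, and fix the incubation time, typically at 10 to 15 minutes.

3. Seed counted cells from a narrow passage range to reach 70 to 80% confluence. Quantify low-endotoxin plasmids together, and confirm important differences with a second preparation.

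4. Include wild type and empty vector for every reporter on every plate. Normalize to the internal control, subtract the empty-vector value, and express the result as a percentage of similarly corrected wild type. Fold induction is noisier because it depends on a small background value.

5. Harvest at a fixed time and repeat on three days, treating days as your replicates. Analyze reporters separately, since reproducible differences between them may be biological.

For 96-well plates, start with one fifth of the amounts: 100 ng total DNA, the same lipid-to-DNA ratio and, for 293T, about 15,000 cells seeded the previous day. Use four replicate wells and fill the perimeter with PBS.

Before scaling up, compare separate and pooled mixes at both Rev doses using one intermediate variant. Tighter replicates with pooling implicate mixing, while steadier percentages across days at the lower dose implicate saturation. If the drift persists, check protein levels by western blot and compare short dose-response curves.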